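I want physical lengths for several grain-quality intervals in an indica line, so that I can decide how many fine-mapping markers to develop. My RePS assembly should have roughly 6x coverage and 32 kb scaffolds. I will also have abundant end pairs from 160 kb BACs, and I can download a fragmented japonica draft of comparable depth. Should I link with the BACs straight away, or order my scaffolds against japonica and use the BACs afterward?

The usual move is to go straight to the BACs, but in rice with RePS that can leave super-scaffolds nearly twice their proper length. I could end up budgeting markers for DNA that isn't there. My inserts are five scaffolds long, so each pair jumps over several neighbors. Those probably end up in interleaved chains, each counting the others' sequence as gaps, though the handling of long gaps may contribute too. Having abundant ends won't protect me.

I need links at an intermediate distance, and japonica can provide them without more sequencing. Its fragmented state is acceptable, probably because its breaks seldom coincide with mine.

First I'll finish scaffolding with plasmid pairs. Next I'll align the two drafts and join scaffolds that unique anchors put one after another on japonica, accepting a join only with at least two pieces of evidence. I'll carry over order, orientation and approximate gap sizes, but no bases. I'll tag the borrowed gaps and exclude them from any genome size estimate, since they are japonica's distances. Only then will I add the BAC pairs and anchor to the genetic map.

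From that whole procedure I can expect megabase super-scaffolds that largely follow the map. Highly repetitive reads will stay unassembled, and around a tenth of the assembled sequence will remain unmapped, with very few genes in it.

Before measuring intervals, I'll compare total span, including gaps, with an independent genome size and inspect marker order within each super-scaffold. Good marker order won't verify local joins, and borrowed order could hide a true rearrangement, so I'll note where each interval depends on japonica.

I would accept a BAC-only build only if it had a normal span, most sequence placed and consistent local order. I'm taking the second option and will budget markers from the checked, bridged build.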